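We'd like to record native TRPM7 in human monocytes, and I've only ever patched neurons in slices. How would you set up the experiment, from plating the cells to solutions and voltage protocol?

I'd use whole-cell with a magnesium-free caesium internal, which lets TRPM7 develop as magnesium washes out.

- Isolate monocytes by negative selection, settle them on glass for 20 to 30 minutes, and record that day at room temperature.
- For the bath, use (in mM) 140 NaCl, 5 CsCl, 2 CaCl2, 1 MgCl2, 10 HEPES and 10 glucose, pH 7.4.
- For the pipette, use 120 caesium methanesulfonate, 8 NaCl, 10 EGTA, 2 EDTA and 10 HEPES, pH 7.2 with CsOH. Keep the bath 10 to 20 mOsm higher with mannitol to limit swelling.
- Hold at 0 mV and ramp from -100 to +100 mV over 100 ms every two seconds for ten minutes. Plot pA/pF at -80 and +80 mV.

Expect a current that grows over several minutes, reverses near 0 mV and rectifies steeply outward. Confirm that 3 mM free internal magnesium (omit EDTA) suppresses it and 10 to 30 µM NS8593 inhibits it. If it's tiny, brief divalent-free perfusion should enlarge and linearise it. Slow activation during depolarising steps suggests proton current, which 100 µM zinc reduces.

Dialysis alone may trigger swelling-activated chloride current, which mimics TRPM7 and can survive chloride replacement. Check pilot cells for a negative reversal potential and reduced outward current in gluconate (free divalents matched). If it's substantial, include 100 µM NPPB or 10 to 20 µM DCPIB, after checking your blocker spares TRPM7.

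Monocytes are only about 3 to 6 pF, so use fire-polished 4 to 6 MΩ pipettes and much less positive pressure than in slices. Start ramps immediately at break-in to capture your baseline.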